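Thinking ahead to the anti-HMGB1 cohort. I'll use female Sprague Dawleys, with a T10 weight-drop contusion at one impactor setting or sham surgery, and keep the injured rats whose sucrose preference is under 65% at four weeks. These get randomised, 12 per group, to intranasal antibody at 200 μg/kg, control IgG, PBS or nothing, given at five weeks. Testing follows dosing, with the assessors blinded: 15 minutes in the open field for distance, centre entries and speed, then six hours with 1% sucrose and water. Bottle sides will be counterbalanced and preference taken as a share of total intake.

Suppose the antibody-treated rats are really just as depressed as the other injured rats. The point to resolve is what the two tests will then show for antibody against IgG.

Open-field distance and speed measure movement, and centre entries depend on both movement and willingness to explore. After a T10 contusion, better hindlimb function could therefore resemble better mood. Lesions vary even at one impactor setting, but randomising after selection prevents that variation from systematically favouring antibody.

The antibody itself would have to improve movement or relieve pain enough to change exploration. That is conceivable for HMGB1 blockade, but by five weeks tissue loss is established and locomotor recovery has largely plateaued. Roughly 50 μg per rat, given intranasally shortly before testing, is unlikely to produce a substantial motor gain. Locomotor scores before and after dosing would check this. Sucrose preference is less vulnerable still, because reaching either bottle takes the same effort, sides are counterbalanced and the result is a share of intake.

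Selecting rats below 65% also invites regression towards the mean. Some will have qualified on an unusually low day, so preference may rise at retest without any benefit. This could mislead in a before-and-after comparison, but applies equally to the IgG group, which also shares the dosing stress and protein exposure.

If the antibody leaves the rats just as depressed, the expected result is no meaningful difference from IgG in distance, speed, centre entries or sucrose preference. Both groups will probably remain below shams, and both may drift upwards from their screening preference. An isolated gain in distance or speed would call for a motor or pain explanation before being read as improved mood.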